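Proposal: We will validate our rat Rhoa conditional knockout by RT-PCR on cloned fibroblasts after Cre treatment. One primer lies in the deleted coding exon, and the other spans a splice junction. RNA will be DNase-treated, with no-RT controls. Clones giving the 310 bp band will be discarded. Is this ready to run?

Review: Clones will be rejected on length alone, and one measurement lumps together everything that shares its value. In engineered tobacco relatives, a native compound emerges from a gas chromatograph almost together with the drug precursor taxadiene, and passes for extra yield.

Here I would suspect retrocopies, spliced mRNAs reinserted into the genome. A transcribed copy can retain both primer sites and pass your controls, so you could discard true nulls. Mouse Rap1a knockouts give full-sized bands this way, though your gene may not.

Before starting, search the rat assemblies with the spliced mRNA for intronless matches. If any fits your primers, choose an enzyme that cuts only the parental product, and digest both genotypes beside pure parental product. True nulls should lack the fragments. Sequence any surviving band before discarding a clone.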